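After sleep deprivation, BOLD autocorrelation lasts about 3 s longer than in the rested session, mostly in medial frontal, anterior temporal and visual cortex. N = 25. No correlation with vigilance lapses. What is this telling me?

Most likely it's telling you that people were drowsy and drifting in and out of sleep in the scanner. That produces large, slow BOLD waves, along with changes in breathing, heart rate and vessel tone, all of which lengthen autocorrelation. Visual cortex is a classic place to see this. I wouldn't yet read it as longer neural integration, as 3 s is a large change.

The quickest check is to compare global signal amplitude between sessions, then recompute the difference after global signal regression. If it mostly disappears, a shared arousal or physiological fluctuation is likely, though this won't separate neural from vascular contributions. If you have eye video or EEG, compare equal amounts of clearly awake, eyes-open data from both sessions. With belt and pulse recordings, also regress out respiratory volume and heart rate, convolved with their response functions.

The next candidate is head movement and slow drift, particularly for the anterior temporal and ventral medial frontal effects, which lie near signal dropout. Sleepy people nod and sink into the padding. In smoothed data, noise near dropout can be slow and lengthen autocorrelation. That varies between datasets, so check whether the increase is largest in voxels with the lowest temporal SNR, averaged over sessions. See whether each person's increase tracks their change in motion, then mask low-signal voxels, high-pass both sessions at 0.01 Hz and match the number of retained frames. Plot the 25 paired differences too, since a few sleepers could carry the mean.

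A real change in cortical dynamics becomes credible if the effect survives these checks in verified wakefulness. Without any arousal measure, compare the first few minutes of each run with the last, as an effect that grows through the run favours dozing.

The missing correlation with lapses says little. With 25 people, a correlation near zero has a 95% interval of roughly plus or minus 0.4, and difference scores are noisy. Lapses measured outside the scanner may also miss who fell asleep inside it.

For now, report it as slower BOLD fluctuations after sleep deprivation. Next time, record eye video, breathing and pulse, scan both sessions at the same time of day, and add a simple button task to track wakefulness.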